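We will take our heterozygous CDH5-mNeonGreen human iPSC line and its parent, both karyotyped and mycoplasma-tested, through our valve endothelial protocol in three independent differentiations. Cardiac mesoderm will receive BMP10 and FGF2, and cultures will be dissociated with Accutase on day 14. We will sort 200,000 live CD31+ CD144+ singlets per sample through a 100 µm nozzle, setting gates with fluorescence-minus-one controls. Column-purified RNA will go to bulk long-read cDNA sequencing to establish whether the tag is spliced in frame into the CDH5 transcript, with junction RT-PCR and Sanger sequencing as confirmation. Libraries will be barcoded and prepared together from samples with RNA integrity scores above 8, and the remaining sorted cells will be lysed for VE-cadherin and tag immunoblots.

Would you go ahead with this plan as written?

The step that gave me most pause is the dissociation, because Accutase contains proteases and EDTA, and VE-cadherin becomes easier to cleave when it loses calcium. Some CD144 staining could be lost, and clipped protein might appear on the blot. That would mainly cost yield, however. Trimming a surface protein will not rewrite the splice junctions of existing transcripts, and the identically handled parent should reveal fragments caused by harvesting.

The tag itself adds green fluorescence that could spill into an antibody channel, but fluorescence-minus-one controls on the tagged cells account for that when gates are set. The fusion might also impair trafficking, raising the possibility that a CD144 sort discards the very cells with a faulty allele. I think this unlikely to matter in a heterozygote, since the untagged allele should supply surface VE-cadherin and every sorted cell from that line still carries the edit. Sorting antibodies will travel into the lysate and may be picked up by a secondary, but their reduced chains run far below the full-length fusion and would appear in the parent too.

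On the RNA side, reverse transcriptase and PCR can favour short products and create occasional false junctions, while long-read errors can mimic small frameshifts. CDH5 is abundant in endothelium, though, and 200,000 cells with intact RNA should give ample coverage. Agreement across three differentiations, together with the Sanger sequence, should settle the frame. A misspliced product could be underrepresented through nonsense-mediated decay, but a substantial loss would probably show as a shortage of tagged relative to untagged reads, and the immunoblots independently test whether a fusion of the right size is made.

Yes, I would go ahead as written. The question is a narrow one, and the plausible artefacts either leave the splice junction untouched or would be exposed by controls already in the plan.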